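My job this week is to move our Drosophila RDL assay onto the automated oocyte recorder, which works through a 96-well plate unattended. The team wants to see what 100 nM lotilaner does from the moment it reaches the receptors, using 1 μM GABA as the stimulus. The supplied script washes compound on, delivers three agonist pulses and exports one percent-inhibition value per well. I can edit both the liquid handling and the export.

I must delete the compound wash-on, so that lotilaner and GABA reach an unexposed oocyte together. Although lotilaner is an antagonist, that first encounter should push the peak up by roughly 30%, with later peaks about 30% below control. Thinking of it as merely a slow blocker would give me the wrong early picture, and the default script would skip the rise entirely.

After confirming that 1 μM is around EC10 or lower here, I'll program five GABA pulses and then three mixed pulses, each lasting 30 seconds, one per minute. Each well gets one run, with the lines rinsed between wells, since carryover would amount to pretreatment.

The export must keep pulses apart and permit values above 100. For peak and end current alike, I want 100 × test / matching value in the final control pulse. Fipronil wells should drop on pulse one, and wells with pure inactive enantiomer should hold within about 10%.

The overshoot has only narrow support, so I'll inspect raw traces before committing a plate. Potency gets its own preincubated wells.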